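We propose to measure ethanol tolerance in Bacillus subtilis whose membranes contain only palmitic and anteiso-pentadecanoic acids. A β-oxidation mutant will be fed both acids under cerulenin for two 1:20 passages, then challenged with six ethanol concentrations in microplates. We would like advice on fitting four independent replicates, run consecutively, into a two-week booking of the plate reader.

Reviewer's comment: Your timetable assumes that an old constituent disappears as fast as growth dilutes it. That holds only if its manufacture ceases immediately and completely, so schedules built this way tend to be too short.

Two passages nominally leave 0.25% native chains. However, clearance and adaptation can take five to eight, perhaps because cerulenin initially leaves some synthesis running. Four replicates could agree closely while all reporting the tolerance of a partly native membrane.

Please budget for eight passages per replicate, overlapping the cultures or moving the booking. The range rests on slender evidence from heavy-water medium, so let GC/MS of methyl esters at every passage determine when each replicate is ready. Include parallel cultures with cerulenin and no fatty acids, where growth would signal inhibitor failure. Begin each ethanol challenge only when iso-branched chains and anteiso-17:0 are undetectable.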